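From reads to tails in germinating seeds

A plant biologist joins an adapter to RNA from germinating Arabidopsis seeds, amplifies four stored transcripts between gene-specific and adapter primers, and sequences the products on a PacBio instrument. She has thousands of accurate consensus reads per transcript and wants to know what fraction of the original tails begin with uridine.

Let p be that fraction. Suppose tails starting with uridine become reads w times as efficiently as other tails. With perfect base calling and trimming, the observed fraction is

q = wp / (wp + 1 − p).

One measurement cannot determine two unknowns. A q of one half fits p = 1/2 with w = 1, but also p = 1/20 with w = 19. Additional reads only sharpen q. Consensus accuracy leaves w untouched, because ligation and PCR precede sequencing.

Unequal recovery is just one possible explanation for excess junction uridine in amplicons. The actual cause is unknown, and the sparse evidence offers no value of w to borrow.

She therefore needs a measurement that does not share this w. She should prepare ribodepleted RNA-seq from the same seed RNA, verify UTR boundaries against the genome, and collect a few dozen junction reads per transcript. At each early position, she divides uridines by tails covering that position. She then compares occurrence, frequency and location between methods, reports both sets of counts, and interprets only what agrees.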